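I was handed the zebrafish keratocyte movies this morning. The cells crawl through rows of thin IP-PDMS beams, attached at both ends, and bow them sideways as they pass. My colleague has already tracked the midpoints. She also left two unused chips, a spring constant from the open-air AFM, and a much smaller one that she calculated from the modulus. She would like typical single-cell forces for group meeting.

Which of her numbers describes a beam sitting in medium? Probably neither does. Just going into liquid can leave beams like these around six times more compliant, so her AFM value would exaggerate the pull. Her calculation assumes no initial tension, and real wet beams can be three to eight times stiffer than that sort of estimate. I won't use it as a stand-in or borrow a stiffening correction from the same theory.

I need to stand a spare chip on edge, cover it with medium and push across a beam's thin width. I'll take slow curves at the midpoint and on bare substrate with a suitably soft tipless cantilever. With S as substrate slope over beam slope, k_c as cantilever stiffness and θ as tilt, I get k = k_c/[(S − 1)cos²θ]. If the response stays straight across her tracked displacements, I can multiply them by k.

Temperature and a two-day soak should hardly matter, but I'll check. The factor of six has only one design behind it, so any slide using it gets marked provisional.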